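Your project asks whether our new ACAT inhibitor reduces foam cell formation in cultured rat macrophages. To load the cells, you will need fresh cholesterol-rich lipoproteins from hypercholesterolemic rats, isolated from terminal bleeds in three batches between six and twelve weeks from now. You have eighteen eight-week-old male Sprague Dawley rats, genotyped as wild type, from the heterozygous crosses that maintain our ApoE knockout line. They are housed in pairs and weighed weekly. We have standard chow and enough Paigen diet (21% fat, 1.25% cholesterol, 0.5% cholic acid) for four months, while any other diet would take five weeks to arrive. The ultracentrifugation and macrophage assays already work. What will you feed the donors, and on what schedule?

Although these rats come from the ApoE colony, they are wild type and should clear lipoprotein remnants efficiently. On chow, they would carry little cholesterol, much of it in HDL, which is poor material for making foam cells. They need a dietary push, and the Paigen diet supplies it. Its cholic acid promotes cholesterol absorption and restrains conversion to bile acids, countering the rat's usual resistance.

Ordering a gentler diet without cholate would therefore cost five weeks and probably give a poorer harvest. Gallbladder stones, a concern with this diet in mice, do not apply because rats have no gallbladder. Nor would I expect the extreme lipid levels that knockout littermates might develop. Carryover of bile acids into the cultures should be small after flotation and dialysis, and shared by inhibitor and vehicle wells.

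What deserves more thought is duration. Feeding Paigen diet for months makes sense when the aim is to grow arterial lesions, but you only need circulating cholesterol-rich particles, which should build up within two to four weeks. Longer exposure is likely to add fatty liver and bile-related injury, which can alter the particles themselves.

If everyone started today, your first donors would have six weeks of exposure and your last would have twelve. Having enough diet for that is no reason to build the difference into your batches. Staggered starts equalize exposure at no extra cost. The donors will still differ in age, but all will be young adults, and the inhibitor is compared with vehicle within each batch.

I would keep the existing pairs, form three groups of six, and feed chow until each group begins four weeks of Paigen diet. Start them at weeks two, five and eight, for bleeds at weeks six, nine and twelve. Measure plasma cholesterol in the first group before switching and two weeks later to confirm a severalfold rise, and use the weekly weighings to catch sustained weight loss needing veterinary attention. I am fairly confident this will give you usable, comparable lipoproteins from donors in good condition, though the exact yield is less certain because outbred rats vary in their response.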